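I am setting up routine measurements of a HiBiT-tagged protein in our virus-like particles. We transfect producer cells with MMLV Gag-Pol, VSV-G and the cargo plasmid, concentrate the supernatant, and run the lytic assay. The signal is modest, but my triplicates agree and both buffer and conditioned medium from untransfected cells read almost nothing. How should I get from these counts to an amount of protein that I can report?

You need one more control before converting anything: the same particles without the tag. MMLV/VSV-G particles can give light in the lytic assay on their own, and your two blanks cannot show this because they lack those particles. With a modest signal, the background could account for everything you see.

1. Prepare about three independent untagged batches alongside your tagged material. Ideally, keep the cargo and remove only HiBiT. Concentrate everything the same way.
2. Determine particle content by a measurement unrelated to the tag, such as p30 ELISA.
3. Put tagged and untagged samples on a single plate, undiluted and diluted tenfold and a hundredfold. Include buffer and standards.
4. Subtract buffer from every well. Using the linear range, calculate S = T − U × (Pt/Pu). Here T and U are the tagged and untagged readings, and Pt and Pu are the corresponding particle inputs.
5. Scale the untagged batches to the tagged input and find their standard deviation. If S exceeds three times that value, convert S with your standards. If it does not, write "undetected above particle background" and give no amount.

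Agreeing triplicates and a straight dilution series cannot replace this comparison, since background can give both. Back up a weak positive with a cargo immunoblot. To say that the protein is packaged, add protease protection or fractionation, treating untagged particles in parallel.

If your samples prove about a hundredfold brighter than untagged ones, the correction will hardly matter. Its size elsewhere is unknown and its cause is unsettled, so check again whenever you change particle system or assay format.

For consistent dosing later, you can make batches with the tag on VSV-G and multiply the reference volume by reference signal over batch signal. Bear in mind that this tracks relative envelope abundance and does not measure cargo.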